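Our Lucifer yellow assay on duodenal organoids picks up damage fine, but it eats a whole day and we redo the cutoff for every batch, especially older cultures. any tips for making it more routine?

I'd replace the batch cutoff with a normalised ratio. Older organoids accumulate autofluorescent debris, which probably shifts your baseline. Check an old culture without dye: bright lumens support this, while dark ones suggest the extra signal is dye getting in.

- Subtract pre-dye values, then divide luminal by surrounding gel intensity.
- Fix the days since splitting, size range and imaging settings.
- Seed directly into imaging plates and take one equatorial plane at saved positions, before dye and at 60 minutes.
- Batch the measurements with a Fiji macro.

Set one cutoff from several good runs, such as the untreated 95th percentile. Then use untreated and EGTA wells to pass or fail each batch. If older cultures still fail, split them and assay the regrowth. Differentiated basal-out organoids may also pump Lucifer yellow into intact lumens. This varies between labs, so check yours: lumens that outshine the gel and dim with EGTA suggest pumping and shouldn't be scored as leaky.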